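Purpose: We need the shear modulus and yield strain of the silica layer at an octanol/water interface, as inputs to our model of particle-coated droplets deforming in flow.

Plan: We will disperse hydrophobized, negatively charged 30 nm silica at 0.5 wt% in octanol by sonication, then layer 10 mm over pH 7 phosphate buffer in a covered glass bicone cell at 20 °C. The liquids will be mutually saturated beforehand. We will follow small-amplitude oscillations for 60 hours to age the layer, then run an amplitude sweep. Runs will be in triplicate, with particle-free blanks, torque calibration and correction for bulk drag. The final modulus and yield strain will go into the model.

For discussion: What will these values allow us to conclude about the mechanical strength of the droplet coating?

Our 10 mm of octanol holds about 40 g of silica per square meter of interface, whereas a packed monolayer of 30 nm particles needs about 0.04 g. We therefore have roughly a thousand monolayers' worth sitting above the bicone. Diffusion could supply the first within minutes, although repulsion from the negatively charged interface may slow attachment considerably. That gives us a reason to age the layer, but stiffening over 60 hours need not mean that the coating is maturing.

Single particles would settle only about 15 µm in that time. Micron-sized clusters, left by sonication or formed in wet octanol, could settle millimeters. If just one percent of the silica came down, it would add about ten monolayers' worth. The bicone could then be shearing a sediment whose torque we would report as an interfacial modulus, and whose breakup we would call the yield strain. Even a plateau might only mean that the clusters had finished falling. A droplet tumbling in flow would be unlikely to carry such a bed.

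Mutual saturation and the cover make solvent exchange and evaporation unlikely explanations for any stiffening, and the blanks should catch contaminants from the liquids. None of our controls would identify sediment, however. The blanks have no particles, the drag correction assumes uniform bulk phases, and triplicates could reproduce the same deposit very well.

As planned, the values would describe whatever has collected at a flat interface after 60 hours, and could substantially overstate the stiffness of a droplet coating. The yield strain could be wrong in either direction. We can be quite sure of that ambiguity, though we don't yet know how much settling occurs.

We should change the run before using its values in the model. We will spin out aggregates, confirming by light scattering that the water-saturated dispersion stays near the primary particle size throughout the run, and take the amplitude sweep at an interface age matching our droplets.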